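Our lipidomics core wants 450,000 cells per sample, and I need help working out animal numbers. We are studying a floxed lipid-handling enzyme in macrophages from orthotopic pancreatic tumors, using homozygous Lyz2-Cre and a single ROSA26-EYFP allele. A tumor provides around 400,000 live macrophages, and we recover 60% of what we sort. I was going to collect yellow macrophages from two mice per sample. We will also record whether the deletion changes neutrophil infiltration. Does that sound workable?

Two mice will suffice only if nearly every macrophage is yellow. Inside tumors, Lyz2-Cre labeling can fall well short of that in healthy blood or spleen, and homozygosity does not guarantee a rescue. Rough expectations for mammary tumors with EYFP are half of macrophages, monocytes and CD11b+ dendritic cells, and only a fifth of neutrophils. Experience across laboratories is inconsistent, and your pancreatic model needs its own numbers.

1. Run a pilot in mutants and controls on the planned harvest day. Define each population with antibodies before looking at EYFP, and set positivity using a tumor-bearing mouse without Cre. This measurement matters most for your budget.

2. Stain blood and lung from those same animals. Expect better neutrophil labeling in lung. If virtually all alveolar macrophages are positive, the driver and reporter work, however dim the tumor looks.

3. Multiply live macrophages by labeled fraction and sort recovery. If your fraction proves to be 0.5, each mouse supplies 400,000 × 0.5 × 0.6 = 120,000 cells. Divide 450,000 by that yield and round up. You would need four mice per sample, twice your estimate.

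4. Sort yellow and dark macrophages and test genomic recombination at the reporter. This tells you whether dark cells failed to recombine or just fluoresce weakly. Assay the enzyme locus separately, because it may recombine at a different rate.

5. Compare lipids in reporter-positive macrophages from mutants and controls with identical Cre and reporter copy numbers. Your conclusions will concern that subset. For a profile of all tumor macrophages or neutrophils, collect by surface markers alone.

6. Interpret infiltration in light of the pilot. If few neutrophils are labeled but their numbers shift, the deletion may be acting through better-targeted cells. Test this by macrophage depletion or adoptive transfer before assigning the enzyme a role within neutrophils.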